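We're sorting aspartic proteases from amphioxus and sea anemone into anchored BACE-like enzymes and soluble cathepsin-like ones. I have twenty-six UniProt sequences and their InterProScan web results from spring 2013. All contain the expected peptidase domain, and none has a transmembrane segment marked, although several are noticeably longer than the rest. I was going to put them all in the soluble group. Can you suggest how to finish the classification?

Run all twenty-six original sequences directly through TMHMM and SignalP before assigning any group. The 2013 website could drop transmembrane predictions without warning for exact UniProt matches, reportedly owing to a licensing restriction. Your blanks therefore mean "undetermined", although the peptidase hits remain usable.

Should you need to stay within InterProScan, disable its precalculated lookup and ensure the predictors are available. Failing that, submit copies carrying one documented conservative change outside the termini, hydrophobic segments and catalytic aspartate motifs. Use those copies for nothing else. This workaround rests on limited experience, so try human BACE1 both unchanged and altered. Seeing its helix only after alteration confirms the fault.

Next, check the ends against homologs and transcripts. BACE-like proteases run roughly 100 residues longer than cathepsins, so your longer proteins deserve attention, and shorter ones could be truncated.

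Count a C-terminal helix after the peptidase domain as support for anchoring. An N-terminal one may just be a signal peptide. Reserve "predicted soluble" for complete sequences whose new results show no anchor.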